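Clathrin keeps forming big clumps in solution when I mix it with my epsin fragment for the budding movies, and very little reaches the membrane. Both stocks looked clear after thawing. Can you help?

Most likely, the epsin fragment is assembling or crosslinking clathrin in solution before either reaches the membrane, since epsin carries more than one clathrin-binding motif. Add them sequentially. Incubate the membrane with 0.2 to 1 µM epsin for five to ten minutes, wash with several chamber volumes, then add 50 to 200 nM clathrin. The epsin must survive the wash, so use about 5% PI(4,5)P2 if it includes the ENTH domain, or nickel-chelating lipid for a His-tagged fragment. If you cannot wash, lower the epsin until little remains free.

The next suspect is the buffer, because clathrin self-assembles below about pH 6.8, especially with low salt or calcium. Try 20 mM HEPES at pH 7.4 with 150 mM KCl. Clear stocks can also contain aggregates that seed clumps, so spin both at about 100,000 × g for ten minutes in the cold just before use.

To distinguish these, image each protein alone and the mixture in assay buffer without membranes. Clumps only in the mixture implicate epsin-driven assembly, while clumps in one protein point to its stock or the buffer. If clathrin still clumps alone, dialyze it into 10 mM Tris at pH 8, spin again, and dilute it into assay buffer at the last moment.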